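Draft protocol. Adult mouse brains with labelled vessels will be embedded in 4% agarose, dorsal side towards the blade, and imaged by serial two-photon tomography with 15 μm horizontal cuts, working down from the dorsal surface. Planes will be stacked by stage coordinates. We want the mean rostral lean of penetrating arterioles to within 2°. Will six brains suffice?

Comments. This angle depends on positions recorded many cuts apart. Small displacements that share a direction accumulate, so a stack can look smooth while leaning. Here, neighbouring planes can agree within 20 μm while the ends differ by a few hundred microns, mainly along one axis, probably because the blade always pushes the same way. Just 2 μm per cut tilts an upright structure nearly 8°. Identically mounted brains could share the distortion, so replication would only sharpen a wrong mean. Measure the drift before choosing a number.

1. Mix 90 μm fluorescent agarose beads into the embedding medium, aiming for a few hundred per plane.
2. Fit their centres and match them across cuts. Every slice of a sphere has the same lateral centre.
3. Solve for all plane offsets together, fixing one at zero, and subtract them.
4. Check that held-out beads show no lean, then choose the sample size from the spread of corrected angles.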